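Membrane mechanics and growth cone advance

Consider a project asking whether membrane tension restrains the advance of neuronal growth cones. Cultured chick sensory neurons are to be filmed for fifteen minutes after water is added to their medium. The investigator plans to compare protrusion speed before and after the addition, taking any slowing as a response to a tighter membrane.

A larger cell need not have a tighter membrane. In half-strength medium, WAVE-deficient neutrophil-like cells swell about twofold, yet the force needed to hold a membrane tether shows no detectable sustained rise. Findings vary among laboratories, so neurons must be tested directly.

Record each neuron's volume and growth cone tether force before dilution and across the filming period. Treat a second group identically, adding isotonic medium in place of water. Consider tension as a cause of slowing only if the neurons swell and their force climbs clearly above this sham.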